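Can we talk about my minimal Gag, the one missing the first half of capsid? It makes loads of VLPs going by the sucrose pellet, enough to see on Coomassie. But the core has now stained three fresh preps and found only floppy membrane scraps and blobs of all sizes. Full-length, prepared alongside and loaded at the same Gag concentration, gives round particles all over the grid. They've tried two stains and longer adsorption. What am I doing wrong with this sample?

Probably nothing. With three fresh preps and a good matched control, the likeliest explanation is that this Gag isn't making VLPs. Expressed alone, HIV Gag lacking the N-terminal half of capsid can collect in broad membrane patches without forming spherical buds. It is probably then shed on membrane scraps that pass a filter and pellet through sucrose, so even a Coomassie band only shows that the protein sediments.

The next possibility is that you have real but fragile particles, which collapse during pelleting or drying. This is worth checking, since the deletion's effect may depend on the expression system.

I would stop varying the stain and ask for thin sections of producer cells fixed at about 48 hours, with full-length and empty vector alongside. Full-length should show dense shells roughly 100 nm across. Only broad, dense patches in the mutant would point to defective assembly.

If you see buds, or the sections are unclear, ask for cryo-EM of a gently prepared sample. Concentrate filtered medium onto a 50 to 60% iodixanol cushion, exchange into buffer by size exclusion, and keep it unfrozen until the grids are made. Round particles with a protein layer under the membrane would mean that handling was the problem. If cryo-EM isn't available, fix with 1% glutaraldehyde before staining.

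Proteinase K with and without 1% Triton X-100 tells you whether the Gag is enveloped or exposed, but vesicles protect it just as VLPs do. For now, call the material pelletable Gag.

If it is enveloped but irregular, it may still serve for cargo delivery, though you would need to test that. If you need uniform particles, restore the missing domain or try co-expressing full-length Gag, starting at 1:1, and check again by EM.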